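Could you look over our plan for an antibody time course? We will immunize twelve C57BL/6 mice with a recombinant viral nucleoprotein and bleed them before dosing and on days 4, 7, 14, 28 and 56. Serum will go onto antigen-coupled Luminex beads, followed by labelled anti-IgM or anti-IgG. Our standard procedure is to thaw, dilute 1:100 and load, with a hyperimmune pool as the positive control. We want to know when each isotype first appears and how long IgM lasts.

The most important change is to heat the serum and test it at low dilution. In mouse bead assays, active complement suppresses both IgM and IgG signals, by roughly two- to tenfold at 1:20. Weak early and late IgM then reads as negative, so the response seems to start later and end sooner than it does. Your hyperimmune pool won't warn you, because strong sera stay positive even when suppressed.

Working at 1:100 doesn't solve this. Dilution restores the signal from abundant IgG, but it barely helps even peak IgM and pushes early IgG lower still. A bleed can be negative throughout an unheated dilution series and yet contain antibody.

1. Set aside unheated portions of your pre-immune sera and of some bleeds you expect to be weak, such as days 4 and 56 for IgM. You will need them in step 5.
2. Heat the aliquots for testing once at 56°C for 30 minutes to inactivate complement. Include the pre-immune sera and the positive control.
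3. Dilute the heated sera 1:20, and carry out the bead and secondary incubations as usual.
4. Calculate one cutoff for IgM and another for IgG from the heated, 1:20 pre-immune sera. Heating raises the cutoffs, so carrying over your old ones would risk false positives.
5. Results differ between labs, so check the preparation before committing the whole series. On one plate, run the weak bleeds and negatives both heated at 1:20 and unheated at 1:100. Compare each set of weak bleeds with the negatives treated the same way, since a brighter signal alone doesn't show better detection.

If the heated weak bleeds stand further clear of their negatives, your standard procedure is losing sensitivity. In that case, run every time point heated at 1:20 and read onset and duration against the new cutoffs.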